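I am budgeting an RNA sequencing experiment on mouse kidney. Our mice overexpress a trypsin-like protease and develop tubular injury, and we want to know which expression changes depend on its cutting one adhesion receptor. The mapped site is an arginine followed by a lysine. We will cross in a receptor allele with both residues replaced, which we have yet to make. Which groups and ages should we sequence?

Settle the allele first, because it determines what your gene lists mean. Losing both residues could leave the receptor nearly nonfunctional, and the resulting injury transcripts would look like changes independent of cleavage. Make an arginine-to-glutamine allele and retain the lysine unless kidney blots from overexpressing mice show considerable residual cutting.

Before paying for libraries, examine homozygotes without the transgene beside wild-type animals, receptor knockouts and protease knockouts. Follow survival, tubular histology and a quantitative urinary injury marker. Good staining, abundance and dimerization are no substitute for this. If your line looks like the receptor knockout, do not use it. If it looks like the protease knockout, ordinary processing may be needed. The single change is a default drawn from one protein and may still cause trouble.

Then sequence wild type, knock-in alone, overexpressor alone and the combination. Choose an age when overexpressors are injured but the knock-in alone has normal histology. Fit the interaction between transgene and allele, and take genes whose response to the protease shrinks in the knock-in as your candidates.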